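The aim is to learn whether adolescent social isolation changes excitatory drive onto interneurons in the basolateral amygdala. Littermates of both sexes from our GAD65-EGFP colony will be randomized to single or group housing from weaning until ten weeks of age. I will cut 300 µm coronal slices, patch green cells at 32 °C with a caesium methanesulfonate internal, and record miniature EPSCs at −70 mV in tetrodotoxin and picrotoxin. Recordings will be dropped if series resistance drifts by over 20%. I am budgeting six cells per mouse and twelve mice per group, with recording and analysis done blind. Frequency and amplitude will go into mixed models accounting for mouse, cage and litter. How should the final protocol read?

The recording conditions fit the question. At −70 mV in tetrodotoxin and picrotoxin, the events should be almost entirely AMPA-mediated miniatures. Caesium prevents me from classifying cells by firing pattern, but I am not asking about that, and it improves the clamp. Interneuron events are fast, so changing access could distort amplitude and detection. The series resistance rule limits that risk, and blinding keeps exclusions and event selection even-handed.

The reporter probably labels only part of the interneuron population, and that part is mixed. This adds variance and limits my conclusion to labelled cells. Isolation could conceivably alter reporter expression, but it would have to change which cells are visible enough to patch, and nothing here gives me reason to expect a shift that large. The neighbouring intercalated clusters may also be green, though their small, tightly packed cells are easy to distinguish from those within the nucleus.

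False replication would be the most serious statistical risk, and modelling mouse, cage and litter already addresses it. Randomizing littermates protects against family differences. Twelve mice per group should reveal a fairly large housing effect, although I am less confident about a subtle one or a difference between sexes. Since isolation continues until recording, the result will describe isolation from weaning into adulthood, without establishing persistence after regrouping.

All of this assumes that I know what I am patching, yet fluorescence is my only evidence. Has the marker's specificity been established in this region? Reasoning can prompt that question but cannot answer it. It is experimental work on these mice that points to green principal neurons in the basolateral amygdala, perhaps one labelled cell in three, although the estimate is rough. If isolation changed their input, I could wrongly credit the change to interneurons, and neither blinding nor mixed models would expose it.

The final protocol will keep the housing and recording conditions and add a biocytin fill for every cell. Still blind to housing, I will accept cells with few spines and VGAT-positive boutons as interneurons, and class spiny, pyramidal-like, CaMKII-positive cells as principal neurons. Only confirmed interneurons will enter the main frequency and amplitude models, with principal and unresolved cells shown separately. I will budget nine or more recordings per mouse, adjusting that number after counting CaMKII overlap with EGFP in sections from three spare animals.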